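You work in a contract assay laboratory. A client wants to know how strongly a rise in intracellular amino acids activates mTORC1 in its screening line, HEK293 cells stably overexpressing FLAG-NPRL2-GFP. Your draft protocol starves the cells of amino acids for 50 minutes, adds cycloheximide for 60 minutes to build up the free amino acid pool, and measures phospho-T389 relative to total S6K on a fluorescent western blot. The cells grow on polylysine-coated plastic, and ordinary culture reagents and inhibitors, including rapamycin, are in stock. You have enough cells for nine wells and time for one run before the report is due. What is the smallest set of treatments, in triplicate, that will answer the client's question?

Nine wells allow three conditions, so the size of the stimulus matters first. Protein holds far more amino acid than the free pool, and degradation of roughly one percent an hour can raise that pool appreciably once translation stops. In starvation medium, however, the released amino acids can escape into a volume hundreds of times that of the cells. Cycloheximide therefore supplies a rise of uncertain size. It also depletes short-lived mTORC1 inhibitors such as REDD1, so its effect cannot be assigned wholly to amino acids.

The cell line makes that uncertainty important. NPRL2 belongs to GATOR1, which turns off the Rag signal through which amino acids recruit mTORC1. Overexpression might blunt the response, although extra NPRL2 may do little if DEPDC5 and NPRL3 are limiting. A flat cycloheximide result could thus mean either an inadequate stimulus or poorly responsive cells. Restoring amino acids in the medium separates these readings, because transport refills the pool within minutes from an effectively inexhaustible supply.

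Rapamycin would be a poorer use of the last three wells. T389 phosphorylation is already a well-established mTORC1 readout, and inhibiting an absent response would explain nothing. Total S6K should change little during an hour without translation, and the ratio corrects for modest losses. Polylysine should limit detachment during washes. Timing does matter, since a baseline harvested at 50 minutes would miss any drift during the following hour.

Run three treatments in triplicate after the 50-minute starvation: vehicle for 60 minutes, cycloheximide for 60 minutes, and vehicle for 60 minutes with complete amino acids restored for the final 20. Omit rapamycin. Report add-back relative to starvation as the amino acid response, with cycloheximide reported separately. I am fairly confident this will be interpretable, although NPRL2 overexpression risks making both responses small.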